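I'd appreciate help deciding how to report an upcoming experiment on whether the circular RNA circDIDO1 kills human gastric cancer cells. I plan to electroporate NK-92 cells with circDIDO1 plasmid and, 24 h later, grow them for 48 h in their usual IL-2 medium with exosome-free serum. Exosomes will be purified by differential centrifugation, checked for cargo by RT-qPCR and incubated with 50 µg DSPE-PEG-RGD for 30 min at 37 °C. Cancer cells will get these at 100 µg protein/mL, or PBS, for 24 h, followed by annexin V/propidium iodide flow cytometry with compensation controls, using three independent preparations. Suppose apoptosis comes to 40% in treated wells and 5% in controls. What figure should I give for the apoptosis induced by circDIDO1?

Let's start with what the cytometer sees: exposed phosphatidylserine and leaky membranes, whatever caused them. Now we imagine the same preparation without circDIDO1. Would the cells look like the PBS controls?

Probably not. NK-92 cells grown in IL-2 release vesicles carrying perforin, granzymes and other death-inducing proteins. At 100 µg/mL for 24 h, these could plausibly account for much or all of our increase. RT-qPCR shows that the RNA is present, but cannot tell us what did the killing.

We also add DSPE-PEG-RGD with no stated removal step. RGD can disturb integrin attachment and promote death. This is probably the smaller contribution, but PBS controls for neither.

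So we cannot give any figure for circDIDO1 itself. We can report that the complete RGD-modified preparation raised apoptosis by 35 percentage points, from 5% to 40%. To isolate the RNA's contribution, we need exosomes from empty-vector-electroporated NK-92 cells, identically purified, modified and dosed, ideally with similar perforin and granzyme content. We then subtract their result from 40%. If they gave 30%, for example, about 10 points would be attributable to circDIDO1 loading.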